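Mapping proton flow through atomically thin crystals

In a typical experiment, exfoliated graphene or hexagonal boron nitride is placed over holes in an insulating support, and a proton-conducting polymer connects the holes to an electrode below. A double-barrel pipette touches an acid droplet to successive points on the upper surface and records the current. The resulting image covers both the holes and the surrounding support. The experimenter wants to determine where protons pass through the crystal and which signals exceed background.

A pixel records where protons enter, which need not be where they reach the polymer. Beneath a wrinkle lies a cavity, and if it opens onto a hole, protons that cross the crystal may travel along it. An intact support can therefore show active lines micrometres long. Treating the whole support as a blank inflates the background, while dismissing the lines as leaks throws away transport.

Begin by counting layers. Monolayer boron nitride conducts readily, but expect nothing detectable at four layers. Weaker wrinkle signals at two or three are plausible, though untested.

Next, map height and adhesion by atomic force microscopy after the polymer is applied, because coating wrinkles the crystal. Seek ridges a few nanometres high and tens of nanometres wide. Extend the survey to neighbouring holes, any of which could feed a line in the current image.

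Select flat supported areas clear of wrinkles and rims as the blank. At every pixel, average only settled current, such as the closing 100 ms of a 500 ms dwell, and verify from the current between the barrels that bright and dark sites wet alike.

The decisive step is to superimpose current on morphology and follow each active line. One that tracks a wrinkle to a hole supports channel transport, and will look about as broad as the droplet. Supported activity without such a link calls for a search for leakage or damage. Over holes, wrinkles and strained rims can be bright without being defective.

Finally, histogram log current in five classes: flat support, supported wrinkles, and wrinkled, rim and featureless regions over holes. Confirm that bare polymer gives much larger currents, thick boron nitride gives none, and graphene lacks a Raman D peak.

Evidence for these channels is scant and confined to monolayer boron nitride. Water probably fills them, but this is inferred, so test the connection on each sample. In vapour-grown films, pinholes and grain boundaries may dominate instead.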